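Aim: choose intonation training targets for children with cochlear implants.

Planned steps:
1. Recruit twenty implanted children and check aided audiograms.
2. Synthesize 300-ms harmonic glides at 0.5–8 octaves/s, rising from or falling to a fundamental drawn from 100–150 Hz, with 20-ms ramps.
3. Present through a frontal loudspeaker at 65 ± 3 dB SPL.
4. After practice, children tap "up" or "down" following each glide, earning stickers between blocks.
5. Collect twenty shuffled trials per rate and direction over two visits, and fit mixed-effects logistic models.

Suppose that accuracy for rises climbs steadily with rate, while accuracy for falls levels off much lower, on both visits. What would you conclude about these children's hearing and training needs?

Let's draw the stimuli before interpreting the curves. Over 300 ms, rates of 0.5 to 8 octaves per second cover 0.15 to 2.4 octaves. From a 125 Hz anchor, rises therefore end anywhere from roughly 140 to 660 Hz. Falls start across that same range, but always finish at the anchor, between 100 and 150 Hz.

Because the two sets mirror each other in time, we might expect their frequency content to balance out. It does between directions, but does it across rates? Faster glides are higher overall, whichever way they move, and the anchor's range of about 0.6 octave cannot hide that. A child who hears direction weakly may tap "up" for anything that sounds high. Steepness then helps rises twice, through clearer movement and greater height, while for falls the two cues compete. That could produce the plateau with equal sensitivity to both directions. It would repeat across visits, and a constant bias correction would not remove it, because the bias grows with rate.

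We cannot yet conclude that these children hear falls poorly or need training on them. Before choosing targets, we should retest with three-interval odd-one-out trials, in which a glide, its copy and its reversal cover exactly the same range, scoring rising and falling targets separately.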